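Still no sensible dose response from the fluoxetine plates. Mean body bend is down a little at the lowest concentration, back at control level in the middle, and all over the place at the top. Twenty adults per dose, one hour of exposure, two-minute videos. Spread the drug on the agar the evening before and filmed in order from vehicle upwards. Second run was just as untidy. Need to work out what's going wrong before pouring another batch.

My first suspect is that dose is tangled up with time. Filming from vehicle upwards means that, if the plates were loaded together, the top dose had the longest exposure, plus any drift in temperature or plate dryness. Filmed singly, twenty worms take at least forty minutes per dose. Repeating that order would repeat the problem.

Next is uneven delivery, since drug spread on the surface may not have evened out overnight. The readout could also be hiding a response. Fluoxetine slows worms and at high doses can leave them immobile or contracted, so mean bend may be mixing shallow crawlers with animals stuck in a curve. The small dip at the lowest dose could just be noise.

Before pouring anything, I'll plot each worm's bend against filming time and by plate, then extract speed, fraction of time moving and bend amplitude during forward runs only. Drift within a dose would point to timing, while disagreement between replicate plates would suggest delivery. If speed or immobility follows dose cleanly, the metric is the main trouble. Watching the top-dose videos should quickly show whether there are two kinds of animal.

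For the next batch, I'll mix fresh stock into agar cooled to about 55°C, with equal vehicle and volume throughout, and keep the plates dark and equally dried. I'll use five doses in twofold steps across the current range, with three plates of about seven synchronised young adults each. Loading gets staggered so every plate is filmed at sixty minutes, in coded, random order, with extra vehicle plates at the start and end. Food needs to match too, as it changes locomotion through serotonin. Plates count as the replicates, over three days.

A small pilot comes first: vehicle, middle and top doses at 30, 60 and 120 minutes, in case uptake is still climbing at an hour. If that's untidy too, I'll dose in liquid and count thrashes.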